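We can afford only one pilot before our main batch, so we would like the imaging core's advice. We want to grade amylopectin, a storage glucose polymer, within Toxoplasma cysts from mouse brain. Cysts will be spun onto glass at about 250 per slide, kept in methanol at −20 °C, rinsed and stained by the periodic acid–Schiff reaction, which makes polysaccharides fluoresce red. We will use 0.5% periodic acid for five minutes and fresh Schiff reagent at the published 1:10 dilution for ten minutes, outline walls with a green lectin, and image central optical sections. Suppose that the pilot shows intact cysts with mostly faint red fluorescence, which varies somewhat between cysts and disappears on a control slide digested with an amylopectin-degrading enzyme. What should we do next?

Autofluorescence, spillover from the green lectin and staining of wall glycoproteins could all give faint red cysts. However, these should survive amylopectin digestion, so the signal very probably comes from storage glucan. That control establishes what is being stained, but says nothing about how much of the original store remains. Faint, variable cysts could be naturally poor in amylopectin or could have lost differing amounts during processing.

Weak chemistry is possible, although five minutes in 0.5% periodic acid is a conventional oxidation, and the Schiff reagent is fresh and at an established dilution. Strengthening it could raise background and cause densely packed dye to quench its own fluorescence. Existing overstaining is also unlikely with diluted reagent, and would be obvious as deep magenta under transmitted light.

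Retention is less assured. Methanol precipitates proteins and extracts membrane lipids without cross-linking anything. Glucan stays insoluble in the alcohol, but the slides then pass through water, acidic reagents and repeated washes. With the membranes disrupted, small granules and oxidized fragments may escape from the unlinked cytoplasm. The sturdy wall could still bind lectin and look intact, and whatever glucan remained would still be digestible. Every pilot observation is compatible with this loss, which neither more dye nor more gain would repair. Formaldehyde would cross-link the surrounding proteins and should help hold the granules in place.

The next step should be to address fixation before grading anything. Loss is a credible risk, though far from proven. Which comparison would actually test the fixative? If every slide passes through methanol, any damage done there is shared, and equally faint results would say nothing about the original stores. Some cysts must avoid it during both fixation and storage.

The outcome is not predictable from the pilot, particularly as starch-like granules dissolve poorly in cold water too. It took experiment to find that fixing and keeping them in methanol tends to mute their fluorescence, although relative trends survive. Paraformaldehyde followed by cold buffer usually gives a stronger signal. Support for this is limited, and whether any polymer is actually lost is unknown.

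For the main batch, fix freshly deposited cysts for 30 minutes in 4% paraformaldehyde in PBS, then hold them in PBS at 4 °C and wash well before staining as before. Include a few methanol slides from the same brain, imaged identically, to check the effect without another pilot, and exclude them from the grading. Brighter cysts are likely, though some may truly contain little amylopectin.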